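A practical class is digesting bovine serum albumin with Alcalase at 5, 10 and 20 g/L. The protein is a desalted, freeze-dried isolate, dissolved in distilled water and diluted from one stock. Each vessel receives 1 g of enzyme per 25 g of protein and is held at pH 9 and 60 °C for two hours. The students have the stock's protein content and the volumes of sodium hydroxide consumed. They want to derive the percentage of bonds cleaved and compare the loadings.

Each cleavage creates one carboxyl group and one amino group. At pH 9, the carboxyl group is ionised, while a fraction α of the amino groups remains unprotonated. Each broken bond therefore releases, on average, α protons for the base to neutralise.

Adding V mL of base of normality N supplies V × N milliequivalents, corresponding to V × N / α millimoles of broken bonds. With m grams of protein containing h milliequivalents of peptide bonds per gram, the total available is m × h. The degree of hydrolysis is the ratio:

DH (%) = 100 × V × N / (m × α × h).

Use α = 0.992 and the h value for albumin.

With crude material such as citrated plasma, small solutes accompany the protein through every dilution and can depress DH even in the weakest solution. That calls for dialysis and a fresh protein assay first. This albumin is already desalted, so there is no reason to add that step. Calculate DH for the existing runs, plot it against concentration, and read any reproducible trend as an effect of loading.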